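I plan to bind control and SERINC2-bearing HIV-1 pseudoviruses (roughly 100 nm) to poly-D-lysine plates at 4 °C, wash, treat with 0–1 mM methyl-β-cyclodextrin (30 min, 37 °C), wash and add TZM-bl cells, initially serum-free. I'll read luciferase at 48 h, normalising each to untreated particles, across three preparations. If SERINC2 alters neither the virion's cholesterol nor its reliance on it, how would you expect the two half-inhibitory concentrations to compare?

Let's follow a particle through the steps and see whether anything treats the two viruses differently. First it sticks to poly-D-lysine in the cold. The charged surface could alter capture or shield part of the membrane, and SERINC2 might conceivably change how many particles bind. But normalising each virus to its own untreated wells removes differences in capture, and cholesterol diffuses around a 100 nm envelope far faster than our 30 minute treatment. Warming and washing will cost some infectivity, but the untreated particles pay that cost too.

Next we add cyclodextrin, which can take up some phospholipid as well as cholesterol, and whose effective dose depends on the total lipid present. Could one preparation carry enough extra vesicles or serum lipoprotein to shift its curve? It would have to occupy a substantial share of the cyclodextrin. After washing, we have only traces of bound lipid against a large excess of reagent, and phospholipid extraction should be minor and shared at 1 mM or below.

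Finally we wash and add cells. Leftover cyclodextrin could impair the cells, or serum could return cholesterol to the virions. The wash should leave far too little for the former, and starting serum-free limits the latter during early entry. Neither has a reason to favour SERINC2 particles.

So we should expect essentially the same half-inhibitory concentration for both viruses, with overlapping normalised curves and a ratio near one within the scatter of the three preparations, even if their raw luciferase readings differ.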